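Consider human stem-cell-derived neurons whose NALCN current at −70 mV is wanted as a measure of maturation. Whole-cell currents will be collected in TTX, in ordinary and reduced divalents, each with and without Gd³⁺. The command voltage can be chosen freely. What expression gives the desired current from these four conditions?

Subtracting the low-divalent response in Gd³⁺ from that without leaves every blocked component: D(V) = gV + X(V), for NALCN conductance g, reversal at 0 mV and other currents X. In mouse neocortical cultures, D reverses near −60 mV, so D(−70) cannot simply be read as NALCN. Check your cells from −100 to −50 mV. If X(−100) vanishes and g is constant, NALCN at rest equals (70/100) × D(−100). These assumptions allow error in either direction. For mixed responses, use this estimate, with genetic confirmation, provided the most negative steps show a D/V plateau and no decay.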